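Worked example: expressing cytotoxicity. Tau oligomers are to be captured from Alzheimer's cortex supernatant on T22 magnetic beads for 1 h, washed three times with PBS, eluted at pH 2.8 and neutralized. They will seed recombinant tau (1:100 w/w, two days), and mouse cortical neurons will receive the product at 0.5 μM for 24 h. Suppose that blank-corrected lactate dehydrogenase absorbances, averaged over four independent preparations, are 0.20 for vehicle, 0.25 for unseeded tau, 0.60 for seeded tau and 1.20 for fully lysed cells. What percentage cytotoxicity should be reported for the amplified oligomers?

Let's set the scale first. Vehicle-treated neurons release enough lactate dehydrogenase to give 0.20, and complete lysis gives 1.20, so the range available for treatment-induced damage is 1.00. Seeded tau sits 0.40 above vehicle, and unseeded tau sits 0.05 above it.

Now suppose we had blamed the wrong material, even though those controls behaved. Where could that happen? Only the seeded sample receives brain eluate, so β-amyloid captured alongside tau could reach the neurons without appearing in either the vehicle or the unseeded control.

We can size that up. Taking full-length tau, 0.5 μM is roughly 23 μg/mL, and the seed contributes about a hundredth of that, or 0.23 μg/mL. Even if β-amyloid made up a tenth of the seed after tau-selective capture and three washes, we would have only about 5 nM peptide. Substantial membrane damage within a day usually takes high nanomolar to micromolar β-amyloid. Brain-derived assemblies can be more potent, particularly at synapses, but this trace is unlikely to account for lysis on this scale. It also cannot multiply during seeding, because the only substrate we supply is tau. Carryover is therefore a poor explanation for the signal.

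So we calculate 100 × (0.60 − 0.20)/(1.20 − 0.20) and report 40% cytotoxicity for the amplified oligomers at 0.5 μM after 24 h. Unseeded tau gives 5% on the same scale, so seeding adds 35 percentage points.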